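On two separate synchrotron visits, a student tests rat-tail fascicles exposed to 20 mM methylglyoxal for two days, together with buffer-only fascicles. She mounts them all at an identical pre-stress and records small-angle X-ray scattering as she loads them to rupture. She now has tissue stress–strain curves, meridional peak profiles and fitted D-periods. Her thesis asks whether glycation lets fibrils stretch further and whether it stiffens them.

**Question 1. What should she examine first, and why?**

She should compare the groups' periods at pre-stress, D₀. High methylglyoxal doses can cut D₀ by 1–2 nm, while a native fibril lengthens by only around 2.4 nm up to yield. The familiar strain, (D − D₀)/D₀, then mixes beginning shorter with ending longer. Dropping the denominator leaves that offset intact, and using the control D₀ for everything can make tensioned fibrils appear compressed. Ordinary strain suffices if her shift is negligible beside control extension to yield.

**Question 2. If the baselines differ, how should she compare stretch?**

She should draw each fascicle's stress against absolute D and read D at one consistent endpoint, such as tissue yield by a 0.2% strain offset. She must check the profiles there, since peaks broaden after yield and treated ones may divide into loaded and relaxing populations. A divided peak needs two Gaussians.

Next she reports all three terms of Δextension = ΔD_yield − ΔD₀ with confidence intervals, Δ being glycated minus control. Percentage strain accompanies these as a measure of extension from the mounted state. Converting it back through D = D₀(1 + strain) checks whether extra strain merely recovers the shortening. She can claim a longer period only if ΔD_yield supports it.

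**Question 3. How should she compare stiffness, and what limits her conclusions?**

Assuming negligible matrix load, she divides tissue stress by the fibril area fraction, about 0.74 here. She smooths this fibril stress against D and takes the greatest slope, in MPa/nm. Multiplying by D₀ gives a modulus but reintroduces a small baseline effect. Visit belongs in every group comparison as a batch factor, since stresses can differ by a third between batches.

Matching periods would not establish matching molecular strain. The expected shift also rests on sparse evidence at far above physiological doses, so aged or diabetic tissue needs its own baseline measurements.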